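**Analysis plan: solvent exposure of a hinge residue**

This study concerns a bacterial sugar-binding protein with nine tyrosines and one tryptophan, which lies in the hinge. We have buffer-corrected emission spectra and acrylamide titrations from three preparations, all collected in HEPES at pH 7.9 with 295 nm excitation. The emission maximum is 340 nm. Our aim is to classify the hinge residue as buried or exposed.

Classification will wait until the emitter is identified. Protein tyrosines can ionize at this pH, and tyrosinate excited at 295 nm emits at 340-345 nm, making buried tryptophan appear more exposed and distorting quenching slopes.

We will first measure a tryptophan-free variant, matching concentration, pH and instrument settings. Negligible emission will permit conventional analysis. Appreciable emission will lead us to label the hinge with 7-azatryptophan and reassess accessibility, exciting at 310 nm and detecting near 380 nm. Labelled protein must bind sugar normally, and unlabelled protein must show no band. Subtraction of the variant's spectrum will count only as approximate, because mutation can alter the background.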